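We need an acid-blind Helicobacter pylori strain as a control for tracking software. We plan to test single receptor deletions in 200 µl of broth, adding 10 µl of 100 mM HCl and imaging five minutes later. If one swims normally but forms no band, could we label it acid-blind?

The label assumes that one removal closes every route to a behaviour. Often another route persists: gently opened, non-replicating HIV particles make DNA without their usual stabiliser, possibly supported by residual membrane. Here, remaining receptors can drive escape, so our supposed negative control could make correct software look faulty.

The absent band is no assurance. A bandless mutant can flee gradients as well as wild type, probably because the band test acidifies the whole chamber, and complementation would not show this.

Instead, film candidates for thirty seconds beside a needle releasing 100 mM HCl at about 0.4 picolitres per minute, with bulk pH unchanged. Include double deletions, since two receptors overlap in this species. Choose a strain that keeps swimming near the tip while wild type leaves.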